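A hasty reader dismisses a drug-binding site if excess drug fails to stop a light-activated probe from labelling it. Yet real sites for weak, oily drugs can behave this way, perhaps because probe and drug fit side by side.

Electrophysiologists risk a similar dismissal with tiny proton currents in tumour immune cells. Leak shifts the voltage at which the current changes direction, so a real current can fail the standard identity test. Each rule suits strong, typical examples.

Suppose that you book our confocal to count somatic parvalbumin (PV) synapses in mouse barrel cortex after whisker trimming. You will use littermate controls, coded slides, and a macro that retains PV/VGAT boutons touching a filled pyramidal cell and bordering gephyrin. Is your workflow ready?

The macro discards candidates on one criterion, which concentrates its mistakes among atypical cases. Gephyrin acts as the competition or voltage test, and small synapses are the likely casualties. Counts may run low, and altered scaffold content could look like rewiring.

We advise a change before booking. Detectable gephyrin can be missing from 20–35% of verified somatic inhibitory synapses. Experience elsewhere is mixed, so run a pilot in both groups. Add GABA-A receptor α1, and have the macro accept boutons with receptor between them and the soma. Validate its distance limit on shifted channels, and log gephyrin in a separate column. Compare both counts for each animal, and never adjust thresholds to make everything colocalise.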